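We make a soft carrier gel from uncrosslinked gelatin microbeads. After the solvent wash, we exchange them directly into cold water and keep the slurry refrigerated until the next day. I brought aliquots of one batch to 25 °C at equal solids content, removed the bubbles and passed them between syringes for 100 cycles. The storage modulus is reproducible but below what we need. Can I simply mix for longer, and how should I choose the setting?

Yes, longer mixing is the sensible next step. A weak gel can reflect slow water uptake when beads have been dried under high vacuum and are sheared as soon as they are wetted. Yours were never dried and have spent the night in water, so their surfaces are ready to bond from the first stroke. An extra soak would add nothing.

Build an ordinary calibration curve. Prepare separate aliquots for 100, 150, 200 and 250 cycles, with three at each setting, and run them in random order at one cycle per second. Resuspend the stock before sampling so that solids content and bead size stay even. Keep the same syringes and connector, and continue removing bubbles, since air strongly affects stiffness.

Measure each aliquot promptly between parallel plates at 25 °C, 1 Hz and 0.5% strain. Plot the modulus on a logarithmic axis, because it can climb steeply with further mixing. Choose the lowest count at which all replicates meet your requirement and still extrude comfortably, then confirm that setting on a second batch.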